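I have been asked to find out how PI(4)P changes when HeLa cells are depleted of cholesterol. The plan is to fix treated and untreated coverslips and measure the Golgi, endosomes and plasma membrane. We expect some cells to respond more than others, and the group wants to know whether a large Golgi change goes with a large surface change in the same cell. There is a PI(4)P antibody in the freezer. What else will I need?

Above all, I need every pool visible in one cell. The antibody won't give me that, because it shows the Golgi in digitonin and the plasma membrane in saponin, missing the other each time. Two sets of coverslips would give me two averages with no way to pair the responses.

So I need recombinant SNAP-P4C carrying a dye, which shows all three pools in HeLa cells using saponin alone. Could I just drop it into our usual protocol? That would assume the probe alone explains the coverage. It might, but the antibody patterns come from different experiments, and the cells or handling might matter too. I'll copy everything, temperatures included.

I'll add PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde at 37°C and leave it for 20 minutes at room temperature. Two rinses follow, then 20 minutes in PBS with 50 mM ammonium chloride. Next I'll move onto ice and wash with cold buffer made of 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. Staining takes 45–60 minutes on ice, with 500 nM probe, 0.5% saponin and 5% BSA in that buffer. After three cold buffer washes, I'll post-fix in 2% paraformaldehyde in PBS, for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

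As this is my first run, I'll add a Golgi marker and inhibitor controls. GSK-A1 should dim the surface and PI4KIIIβ-IN-10 the Golgi relative to vehicle, each given alone at 100 nM for 30 minutes before fixing. Should a pool fail to appear or respond, I'll look at live cells weakly expressing the GFP-tagged probe, then try altering fixation or detergent.

Strong expression of a PI(4)P sensor can wipe out staining, so I'll use untransfected cells. I also won't rank compartments by brightness, since the probe may detect them unequally. I'll get the probe and measure each cell's three pools against the corresponding untreated pools.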